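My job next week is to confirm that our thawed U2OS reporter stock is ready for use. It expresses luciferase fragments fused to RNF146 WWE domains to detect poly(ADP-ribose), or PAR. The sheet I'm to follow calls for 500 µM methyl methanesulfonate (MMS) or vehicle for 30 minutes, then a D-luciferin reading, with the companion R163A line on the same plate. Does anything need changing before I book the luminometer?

What I need is a stimulus that gives a clear rise when the sensor is working. The dose catches my eye, because hundreds of micromolar would be a poor choice if this were hydrogen peroxide. With half an hour of peroxide, this reporter in U2OS brightens over about 12.5–50 µM and is suppressed past that point. I could end up doubting perfectly good cells.

But my sheet says MMS, and there is no peroxide anywhere on the plate. That ceiling belongs to peroxide, while 500 µM MMS is an appropriate positive control for this sensor. I have no reason to lower it or add a dose series.

I'll seed 10,000 cells per well in a 96-well plate and give them 24 hours. After the 30-minute treatment, I'll change to medium with 150 µg/mL D-luciferin, wait four minutes and read. Then I'll divide MMS by vehicle for each line. If the reporter goes up and the nonbinding R163A line stays level, I'll record a PAR response and release the stock.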